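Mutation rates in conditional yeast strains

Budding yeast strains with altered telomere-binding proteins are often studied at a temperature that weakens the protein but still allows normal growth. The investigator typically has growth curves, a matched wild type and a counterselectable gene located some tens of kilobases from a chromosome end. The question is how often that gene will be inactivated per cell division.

Growth cannot answer this question, because a few cells may supply most mutations. In those cells, resection leaves hypermutable single-stranded DNA that can extend more than 70 kb. If a fraction p of surviving divisions exposes the gene, and exposure multiplies its mutability by h, the rate rises by a factor of about 1 + p(h − 1). Thus 1% exposure at 300-fold mutability would quadruple it.

Expect roughly a sevenfold increase near 30 kb, fourfold near 50 kb, twofold near 70 kb and none by about 90 kb. This guide rests on one allele and arm, so calibrate it locally.

Delete native CAN1 and reinsert it at several distances, including one beyond 90 kb. Keep stocks at 23°C, grow at least twelve cultures per strain at the test temperature, and select on canavanine at 23°C. Obtain each rate μ from μ = f/ln(Nμ), where f is mutant frequency and N is final cell number. Compare medians with 95% confidence intervals. Ddc1 foci support uncapping, and deleting REV3 should abolish the excess.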